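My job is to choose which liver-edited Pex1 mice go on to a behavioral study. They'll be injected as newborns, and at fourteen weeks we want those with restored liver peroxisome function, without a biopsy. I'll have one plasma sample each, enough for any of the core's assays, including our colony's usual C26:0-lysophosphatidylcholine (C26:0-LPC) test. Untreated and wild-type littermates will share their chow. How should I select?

Sample volume often limits mouse work, but I'll have enough whichever assay I pick. The difficulty is reading one organ's recovery from circulating compounds. Each has its own origin and fate, and only those governed largely by that organ will report on it.

Our usual test would let me down. After liver correction, C26:0-LPC stays near untreated levels for months, even inside a liver whose total C26:0 and histology have recovered. The cause isn't known, but I'd end up excluding the very mice we want. Plasma total C26:0 falls only mildly, so it is little better.

Phytanic and pristanic acids enter with food, and a corrected liver should normalize both in plasma. I'll order those, with total C26:1 as support, confirm that they separate the two control groups, and select mice near the wild-type range. High C26:0-LPC won't exclude any animal. At necropsy I'll verify my choices by liver editing and total hepatic C26:0.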